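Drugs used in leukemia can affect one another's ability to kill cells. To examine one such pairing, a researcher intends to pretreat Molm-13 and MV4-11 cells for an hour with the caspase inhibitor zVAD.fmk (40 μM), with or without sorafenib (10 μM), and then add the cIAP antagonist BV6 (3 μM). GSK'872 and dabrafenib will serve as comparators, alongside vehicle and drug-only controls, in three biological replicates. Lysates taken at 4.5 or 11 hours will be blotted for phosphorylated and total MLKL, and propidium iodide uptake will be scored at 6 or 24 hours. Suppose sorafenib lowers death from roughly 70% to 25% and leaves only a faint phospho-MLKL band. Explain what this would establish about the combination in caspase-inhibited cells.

I am looking at cells with cIAPs antagonized and caspases blocked, which favors death through RIPK1, RIPK3 and MLKL. A fall in both propidium iodide uptake and MLKL phosphorylation fits interruption of that pathway.

My first concern is that these lines depend on FLT3-ITD, so sorafenib could harm them in its own right. But toxicity would add dead cells, whereas death here falls by about 45 percentage points. It might contribute to the remaining 25%, which the drug-only controls will help assess, but it would tend to understate protection. Disintegration of dead cells could hide some from the count, though losses that large are implausible within six hours with caspases inhibited.

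I also wonder whether the faint band could simply reflect less protein. The total MLKL blot addresses that, and the lysates precede the death readings. Since the cultures without sorafenib die more, leakage from ruptured cells should, if anything, weaken their band and shrink the difference.

With total MLKL preserved and the comparators protecting as expected, I would conclude that 10 μM sorafenib antagonizes BV6-induced necroptosis in these caspase-inhibited cells over the period tested, acting at or upstream of MLKL phosphorylation. The result would not identify its target, since inhibition of RIPK1 or RIPK3, or reduced autocrine TNF production, could all give this pattern. Nor would it establish long-term survival, or antagonism when caspases are active.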